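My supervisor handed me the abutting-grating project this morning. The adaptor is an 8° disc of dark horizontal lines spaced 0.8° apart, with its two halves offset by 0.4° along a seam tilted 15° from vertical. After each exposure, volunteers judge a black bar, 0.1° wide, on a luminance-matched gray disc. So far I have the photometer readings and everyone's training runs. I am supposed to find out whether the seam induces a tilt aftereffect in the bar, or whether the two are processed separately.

I can't get to "processed separately" with that gray disc. Going from stripes to blankness can itself reduce transfer to almost nothing, whatever the photometer says. A percentage of the bar-to-bar effect would inherit the flaw, because only its denominator enjoys a constant background.

My priority is therefore a striped test disc. I'll reuse the 8° aperture, field luminance, and the lines' darkness, width, orientation and 0.8° spacing. Each line will run straight across, leaving no seam. Shifting them 0.2° puts them midway between the two halves' positions. The bar goes on top.

That creates junctions, so I need a variant with a 0.5° clear corridor for the bar. Aligned ends would make new illusory edges, so I'll jitter them by up to 0.3°.

For dissimilar surroundings, I'll keep the gray and add short vertical segments, holding mean luminance equal. Their summed length must equal that in the corridor variant. Their positions need jitter too, or volunteers could read tilt from the gaps.

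That makes four backgrounds, each needing its own unadapted run, followed by counterbalanced adaptation blocks and a bar-to-bar reference. With x as bar angle, I'll fit P(clockwise) = 1/(1 + exp(−a(x − b))) and take adapted b minus baseline b on the same disc. Any constant pull from the lines then cancels. The deciding quantity is each volunteer's matched minus mismatched shift. Even the matched shift should be much smaller than the reference.

Could stripes just obscure the bar? I'll look for a reduced a. Time permitting, I'll also run all four adaptor–test pairings of two backgrounds. Resemblance should boost both same-background pairings, whereas salience should favor the prominent adaptor with the faint test.

The bar stays black unless I pilot alternatives. This approach rests on little data and has no accepted similarity metric, so I'll estimate the gain here before promising anything.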